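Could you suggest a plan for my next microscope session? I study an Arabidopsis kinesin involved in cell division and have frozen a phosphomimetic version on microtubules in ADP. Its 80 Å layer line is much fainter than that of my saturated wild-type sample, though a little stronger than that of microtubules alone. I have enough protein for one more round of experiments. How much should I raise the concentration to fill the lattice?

Your lattice may already be full. Heads that rock about their binding sites weaken that line just as vacancies do, so check before spending protein.

Sum your aligned segments in real space, including those that look bare. Scale all three samples to the tubulin wall, then integrate the density outside it, allowing room for smeared heads. If the mutant approaches wild type, the faint line means disorder, and extra protein is unlikely to help. Confirm by co-sedimentation in your ADP buffer, with a tube lacking microtubules. Raise the concentration if binding really is low.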